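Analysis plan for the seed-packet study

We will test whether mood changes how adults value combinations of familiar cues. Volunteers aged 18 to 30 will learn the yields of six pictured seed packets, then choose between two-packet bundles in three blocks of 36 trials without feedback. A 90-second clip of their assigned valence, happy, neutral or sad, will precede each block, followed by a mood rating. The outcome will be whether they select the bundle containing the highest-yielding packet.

In this task, clips keep shifting ratings while their effect on choices fades, so pooling would sacrifice roughly a third to a half of the initial effect. We will therefore judge persistence from bundle choices and estimate the effect in each block. A mixed-effects logistic regression will include group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their interaction, with participant random effects. The interaction will measure change per block. Our primary result will be the group coefficient, which estimates the effect in the first block.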